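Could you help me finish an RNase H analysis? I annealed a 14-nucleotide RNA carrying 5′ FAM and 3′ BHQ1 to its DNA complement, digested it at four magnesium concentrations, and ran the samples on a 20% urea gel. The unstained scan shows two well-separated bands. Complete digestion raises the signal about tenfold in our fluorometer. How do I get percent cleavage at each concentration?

First, measure the relative brightness of the two species in the gel itself. Load equal moles of intact and completely digested RNA under your usual conditions, scan before staining, and subtract background. Divide the product signal by the intact signal and call the result f.

Your fluorometer ratio cannot stand in for this number. Most BHQ1 quenching can vanish during denaturing PAGE, so the uncut RNA may be more than half as bright as its product. Chemical modification of the quencher is the likely reason, although that is unproven and the size of the effect needs checking for each probe.

Next, locate the intact band with no-enzyme and inactive-enzyme controls. For each magnesium concentration, calculate 100 × P/(P + f × S), where P is product intensity and S is intact intensity. If f were really 2, using 10 would turn 50% cleavage into about 17%. A factor calculated from FRET distance can mislead you in the same direction.

Finally, confirm that P + f × S is steady across equally loaded lanes.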